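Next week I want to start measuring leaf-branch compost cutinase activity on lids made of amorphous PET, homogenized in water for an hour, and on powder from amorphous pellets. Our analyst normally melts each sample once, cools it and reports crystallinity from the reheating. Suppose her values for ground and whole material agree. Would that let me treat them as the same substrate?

It would not. Sustained wet grinding of amorphous film raises the rigid amorphous fraction at the expense of the mobile one, with little change in crystallinity, and melting erases that evidence.

Ask her for first-heating scans of ground and whole samples, with the calorimeter calibrated for heat capacity. From the glass-transition step, calculate mobile fraction = ΔCp/(0.405 J/(g·K)). Then calculate rigid fraction = 1 − crystallinity − mobile fraction, using that same scan. Chill the pellets in liquid nitrogen before they enter the mill, and base any claim of sameness on all three fractions.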